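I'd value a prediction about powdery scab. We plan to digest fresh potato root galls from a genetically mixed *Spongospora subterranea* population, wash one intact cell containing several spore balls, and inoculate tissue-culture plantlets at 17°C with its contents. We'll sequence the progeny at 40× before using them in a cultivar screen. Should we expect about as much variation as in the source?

Notice that those many spores share one birthplace. When reproduction happens inside a small enclosure, diversity is limited by the lineages that entered, however many descendants come out.

Your enclosure is a potato cell. If few lineages occupy it, the progeny will be much less varied than the source, and a cultivar that resists them could wrongly be credited with resisting the whole population.

In the related clubroot organism on canola, an isolate from one intact, washed cell is usually nearly pure, probably because one genotype dominates the cell. It also establishes far more reliably than a single spore. I would suspect similar narrowing in *Spongospora*, but can't promise its extent or successful infection.

Raise several isolates from separate cells, and sequence the source alongside them. Apply identical filters, with depth of at least 10 and minor-allele frequency of at least 5%. If the pattern carries over, mixed calls should be common in the source and about 1% or less in the isolates. Screen cultivars against each isolate that passes, and re-isolate the others.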